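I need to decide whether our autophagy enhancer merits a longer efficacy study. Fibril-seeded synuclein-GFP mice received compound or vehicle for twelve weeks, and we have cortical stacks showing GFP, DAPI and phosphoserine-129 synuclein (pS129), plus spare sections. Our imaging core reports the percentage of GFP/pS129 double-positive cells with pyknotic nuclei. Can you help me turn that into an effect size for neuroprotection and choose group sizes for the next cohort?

Recount from GFP morphology before estimating any effect. The few inclusions without pS129 often occupy dying cells, so the core's endpoint can understate death, perhaps unequally between arms.

Blinded to treatment and pS129, mark intense, compact or flame-shaped GFP using thresholds from unseeded transgenics. Afterwards, score pyknosis and pS129, keeping every inclusion-bearing cell in the denominator.

Stain spare sections for NeuN and GFAP, because durable astrocytes can dominate by twelve weeks and make neuronal loss resemble protection. Base your sample size on the corrected per-mouse fractions and their variance, separated by cell type.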